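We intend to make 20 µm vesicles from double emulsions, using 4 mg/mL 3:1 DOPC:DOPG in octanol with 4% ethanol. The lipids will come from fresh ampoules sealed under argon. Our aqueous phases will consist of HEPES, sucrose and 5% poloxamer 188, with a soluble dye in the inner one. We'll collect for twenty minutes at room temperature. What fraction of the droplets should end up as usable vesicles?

People tend to suspect oxidised lipid first, but fresh, sealed ampoules make that unlikely. The real uncertainty is that your membranes must form while crowded with a second surface-active substance. As interfaces merge, such a substance may become unevenly spread and tug on the film between them. That explanation is only inferred, and it can't supply a survival rate.

In your case the substance is poloxamer, and the vulnerable moment is the departure of the octanol. When glycerol is absent, 5% can rupture vesicles at that point, so a droplet count could greatly overstate your harvest. Your particular recipe can give intact, dye-retaining vesicles, but its yield is unreported. Across labs, glycerol-free results run from routine success to near-total loss, and the cause of the difference hasn't been tested.

Measure your own fraction on a short run. Add a fluorescent membrane label, and compare the number of filled vesicles with the number of droplets made. Don't count detached oil, which rupture also produces. If retention is good, change nothing.

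If the dye has escaped and vesicles are scarce, try 0.1% w/v poloxamer outside and 0.02% inside. That working point comes from one setup, where lipid as dilute as yours fails to separate. Pair it with salt-free sugar solutions, 25 mg/mL 2:1 DOPG:DOPC and confined flow near 1 mm/s, and try 2,000 × g for one minute on any remaining caps.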